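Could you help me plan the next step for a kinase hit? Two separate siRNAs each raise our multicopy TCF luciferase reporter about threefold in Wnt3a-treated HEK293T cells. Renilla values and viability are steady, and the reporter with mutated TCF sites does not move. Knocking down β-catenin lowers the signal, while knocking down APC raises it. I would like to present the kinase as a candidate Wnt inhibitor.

Rushing to call this uninterpretable would waste a sound hit. Direction can mislead in the worm L4 gonad, where POPTOP may brighten when LIT-1-driven POP-1 export fails. You are using human cells, where Wnt3a acts by stabilizing β-catenin, and your controls move as expected. Go ahead with "candidate inhibitor." Divide firefly by Renilla, normalize to nontargeting siRNA, and follow up with a rescue and AXIN2 expression as usual. Reports of the worm reversal are themselves mixed, so keep checking direction with your known regulators in each run.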